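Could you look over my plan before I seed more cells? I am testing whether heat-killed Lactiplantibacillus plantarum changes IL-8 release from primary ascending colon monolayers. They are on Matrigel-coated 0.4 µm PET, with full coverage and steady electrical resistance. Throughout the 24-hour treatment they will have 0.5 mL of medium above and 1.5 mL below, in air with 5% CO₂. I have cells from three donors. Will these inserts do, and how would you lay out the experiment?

A snap verdict that colon cells plus bacteria require a different membrane would be wrong here. Standard inserts run into trouble at a static air-liquid interface with an anaerobic apical side, particularly once live bacteria are added. That is when I would use 8 µm PET with a thin, anchored, dried collagen I film beneath the Matrigel. Your cultures remain submerged in an oxygenated incubator, which your current inserts handle well, so keep them.

Seed all three donors as you normally do, with at least three inserts per condition. Confirm confluence and record resistance before dosing. Give each donor a vehicle control, a few doses of the heat-killed preparation, and a positive control such as TNF-α. Plate some of the preparation to confirm that the killing was complete.

At 24 hours, collect the basal medium for ELISA, repeat the resistance reading, and do your routine viability and coverage check. Compare each treatment with the same donor's vehicle wells, since baseline IL-8 varies between people.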